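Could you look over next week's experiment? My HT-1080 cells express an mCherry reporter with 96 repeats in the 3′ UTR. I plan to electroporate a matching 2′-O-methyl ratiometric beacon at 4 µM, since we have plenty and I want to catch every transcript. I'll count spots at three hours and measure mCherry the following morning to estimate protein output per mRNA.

Lower the dose first. At 4 µM, the beacon can itself raise reporter mRNA and protein by morning, while detection typically saturates around 0.4-0.8 µM. Titrate from 0.05 to 5 µM and find where the fraction of single-molecule FISH spots with a matching beacon spot stops climbing at five hours. That match cannot expose extra RNA, since both labels see it. So also run quantitative RT-PCR and flow cytometry at three and 24 hours against cells pulsed without beacon. Thresholds vary, so take your own lowest saturating dose that leaves both unchanged.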